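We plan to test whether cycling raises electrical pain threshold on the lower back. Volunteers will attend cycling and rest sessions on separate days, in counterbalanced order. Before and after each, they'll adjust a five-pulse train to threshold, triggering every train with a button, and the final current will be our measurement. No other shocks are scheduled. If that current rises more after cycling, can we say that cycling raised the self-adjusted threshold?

Best answer: People will object that thresholds drift anyway, but your rest session measures that.

Self-chosen levels can mislead when reused after control has been taken away, probably because commanding and expecting a stimulus soften it. In conditioning tasks, a current set below threshold can hurt on most imposed trials, even with five pulses cut to three and with repeated recalibration.

That requires a switch from choosing to receiving, or possibly sensitization by added painful trials. You have neither. Your volunteers trigger every train, and the setting is itself the result, obtained in the same way each time.

So yes, you can say that. Calculate each person's before-to-after change on both days, compare the changes with a paired test, and report the difference with its confidence interval as the effect of cycling on self-adjusted threshold.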